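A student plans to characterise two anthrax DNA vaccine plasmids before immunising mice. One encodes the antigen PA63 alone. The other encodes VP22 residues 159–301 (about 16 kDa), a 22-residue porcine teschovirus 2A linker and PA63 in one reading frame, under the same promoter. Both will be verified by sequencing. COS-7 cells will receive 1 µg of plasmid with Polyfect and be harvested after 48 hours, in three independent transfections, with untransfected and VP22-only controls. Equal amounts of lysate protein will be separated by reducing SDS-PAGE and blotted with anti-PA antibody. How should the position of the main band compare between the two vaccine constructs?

If I simply add up the reading frame, I get 16 kDa of VP22, a little over 2 kDa of linker and 63 kDa of antigen, or about 81 kDa. That prediction only holds if the protein stays in one piece, so I need to consider the junction.

The teschovirus 2A sequence causes ribosomal skipping. The ribosome fails to form the peptide bond between the final glycine and proline, releases the upstream protein and continues with the downstream one. VP22 therefore leaves with 21 residues of the linker, while PA63 begins with an extra proline. Sequencing would confirm a perfect single reading frame without showing any of this. For the 81 kDa form to be the main band, skipping would have to fail more than half the time. This 2A is among the most efficient in mammalian cells, and I would expect roughly 80–90% separation or better, with some dependence on the flanking sequence.

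Could the leftover residues still shift the antigen band? A proline adds about 0.1 kDa, and even a few cloning residues would be effectively invisible at this size. The released VP22-2A, at about 18 kDa, will not react with anti-PA.

I therefore expect the main band at essentially the same position for both constructs, about 63 kDa. The VP22 construct may also show a faint band near 81 kDa from unskipped product, and neither control should show a specific band. Matching positions would mean that the linker is working, and an anti-VP22 or anti-2A blot could confirm the small partner. The mice would mostly be making two separate proteins, so if the student wants VP22 physically attached to the antigen, the 2A needs replacing with a non-skipping linker.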